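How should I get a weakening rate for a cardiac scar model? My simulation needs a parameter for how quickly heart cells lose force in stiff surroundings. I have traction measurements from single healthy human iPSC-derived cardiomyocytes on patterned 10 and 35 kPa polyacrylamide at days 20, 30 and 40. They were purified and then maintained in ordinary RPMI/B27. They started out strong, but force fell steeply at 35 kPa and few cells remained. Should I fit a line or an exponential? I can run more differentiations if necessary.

Check the medium before fitting either curve. Ordinary RPMI contains glucose. Cardiomyocytes returned to it after lactate purification look larger and pull harder at day 20, then fade and die earlier, with stiff gels faring worst. Cells left in lactate tend to gain a little force on soft gels and hold level on stiff ones. Your parameter could therefore assign to stiffness a decline that depends on feeding.

I would repeat the experiment this way:

1. From about day 12, purify for four days in glucose-free RPMI 1640 plus glutamine, B27 containing insulin and 4 mm sodium DL-lactate, where the lactate concentration is 4 millimoles per litre.
2. Leave the cells in that formulation afterwards, with no recovery in glucose. This is the change that matters most.
3. Replate around day 17 in the same medium, adding 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours only.
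4. Feed every two days until day 40.
5. Store cell coordinates and record on days 20, 30 and 40 under 1 Hz pacing. Confirm that each cell follows, since cells on stiff gels often outrun the stimulus.

Set the starting count to the required final count divided by expected retention. Expect to lose roughly two thirds even on soft gels, so start with about 120 to finish with 40. Stiff gels need a larger excess, set by a pilot.

Divide each cell's force by its own day 20 value and take geometric means, since forces are roughly lognormal. Show retention beside them, because the loss of weak cells can resemble maturation.

The evidence is narrow and laboratories disagree, so include a glucose arm at both stiffnesses for the whole run. If the decline disappears in lactate, your model should not treat it as an effect of stiffness alone.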